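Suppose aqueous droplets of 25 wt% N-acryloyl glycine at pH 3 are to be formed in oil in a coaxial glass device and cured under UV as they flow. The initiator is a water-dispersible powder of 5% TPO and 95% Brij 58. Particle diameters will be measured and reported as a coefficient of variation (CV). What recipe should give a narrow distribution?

Load the powder at 0.001 wt%. Each particle inherits its size from a droplet, so whatever disturbs pinch-off widens the distribution. Adding this initiator mostly adds surfactant, which probably pushes dripping toward jetting. The 0.1 wt% that suits films gives a CV above 50%, whereas 0.001 wt% gives about 5% at suitable flows. Conversion, meanwhile, accumulates downstream, and passes 90% in about 20 minutes of UV even at the lower loading. So keep the powder low, and if curing falls short, extend the exposure before adding initiator.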